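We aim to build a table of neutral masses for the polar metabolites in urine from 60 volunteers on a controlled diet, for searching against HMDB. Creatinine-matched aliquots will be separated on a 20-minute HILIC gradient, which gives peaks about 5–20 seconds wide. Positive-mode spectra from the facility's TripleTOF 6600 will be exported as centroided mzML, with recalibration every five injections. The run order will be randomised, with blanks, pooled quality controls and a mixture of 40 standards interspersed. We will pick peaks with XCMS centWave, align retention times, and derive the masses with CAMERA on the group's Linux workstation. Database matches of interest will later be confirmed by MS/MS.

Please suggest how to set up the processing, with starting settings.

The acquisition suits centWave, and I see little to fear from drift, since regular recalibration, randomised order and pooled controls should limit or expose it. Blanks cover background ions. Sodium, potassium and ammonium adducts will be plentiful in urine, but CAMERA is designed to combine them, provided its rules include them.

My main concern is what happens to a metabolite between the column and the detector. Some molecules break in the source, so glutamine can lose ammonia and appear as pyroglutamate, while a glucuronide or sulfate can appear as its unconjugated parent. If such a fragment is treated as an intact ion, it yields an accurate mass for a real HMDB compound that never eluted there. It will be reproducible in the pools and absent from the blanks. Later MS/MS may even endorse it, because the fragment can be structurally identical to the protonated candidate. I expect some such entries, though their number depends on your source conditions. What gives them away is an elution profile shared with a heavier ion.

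That clue exists only if both ions get picked, and CAMERA likewise needs two related ions to calculate a mass. So will the weaker partner survive peak picking? The default prefilter demands three scans reaching 100, a number whose meaning depends on the exported intensity scale. Reasoning stops there, but a small amount of experimental evidence indicates that on centroided TripleTOF data it often drops real adducts and fragments while sparing the protonated ion.

I would therefore disable it with prefilter = c(0, 0), using noise = 0, ppm = 15, peakwidth = c(5, 20) and snthresh = 6. Align with obiwarp, group by density and fill gaps. In CAMERA, use groupFWHM, groupCorr and 10 ppm for isotopes and adducts, with rules covering water, ammonia and conjugate losses.

Process the standards once this way and once with c(3, 100), counting both correct masses and spurious extras. Restore a threshold only if it costs no correct masses. For the urine table, mark lighter members of correlated groups as possible fragments.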